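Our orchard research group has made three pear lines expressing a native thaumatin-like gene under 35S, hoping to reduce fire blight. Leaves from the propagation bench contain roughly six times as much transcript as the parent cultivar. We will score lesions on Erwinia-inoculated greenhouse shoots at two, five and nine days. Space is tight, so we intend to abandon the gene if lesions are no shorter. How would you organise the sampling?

Before abandoning it, find out whether the diseased shoots actually contain extra protein. Output from 35S can decline in Erwinia-infected pear, although evidence is limited. In Pseudomonas-infiltrated leaves it may weaken, hold or strengthen within about a day, with unexplained disagreement among laboratories. Your bench values could therefore mislead in either direction, and your own lines need checking.

Sample all three lines and the parent before treatment. On days two, five and nine, score infected and mock-inoculated shoots, then harvest living infected tissue and matching mock tissue from them. Measure transcript and protein, covering both native and transgenic products, against references validated in infected pear.

Work out two ratios for each day:

- Overexpression equals the infected line's level divided by the infected parent's level.
- Retention equals the infected line's level divided by its mock level.

Let the first guide your decision, because the parent may induce its own gene enough to close the transcript gap. Unchanged lesions despite surplus protein count against the gene. Unchanged lesions without that surplus leave its usefulness unresolved.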